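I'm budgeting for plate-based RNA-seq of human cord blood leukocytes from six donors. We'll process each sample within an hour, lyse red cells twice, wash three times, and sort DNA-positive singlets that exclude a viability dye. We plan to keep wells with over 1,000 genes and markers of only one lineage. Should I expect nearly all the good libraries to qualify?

Dying cells are the usual fear, but prompt handling and your viability gate largely cover that. What remains is the assumption that each recorded item is one individual. Groups logged as individuals seem to contain too much, as when fish spotters probably merge several distant schools into one large sighting.

Your sorter could similarly log a leukocyte and an adjacent reticulocyte as one nucleated cell. The library would show two lineages, and your rule would throw away a usable leukocyte.

I'd therefore prepare for a large minority with haemoglobin transcripts. In mouse blood the share can be about 40% despite the same cleanup, probably through co-sorting. Cord blood needs its own pilot, particularly as it also contains nucleated red cells. Score each well by mean log(normalised counts per million + 1) across the alpha, beta and fetal gamma globins, and look for tiers above your no-cell controls. Set truly erythroid profiles apart, but exempt globin from your lineage rule when the leukocyte identity is clear and other reads are sufficient. Carry the tier into your models as a covariate, or the score itself if the histogram has no valleys.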